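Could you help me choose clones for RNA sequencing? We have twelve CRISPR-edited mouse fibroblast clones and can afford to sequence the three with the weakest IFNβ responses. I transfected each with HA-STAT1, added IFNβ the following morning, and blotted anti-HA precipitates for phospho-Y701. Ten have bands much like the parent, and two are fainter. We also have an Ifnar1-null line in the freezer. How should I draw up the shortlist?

The usual approach is to rank the stimulated bands, but that could discard your most defective clones. Overexpressed STAT1 can become phosphorylated on Y701 without type I interferon signaling, and the HA beads collect that protein too. The evidence is narrow, and some systems show no such background, so test yours.

1. Thaw the Ifnar1-null line and repeat your protocol on it and the parent, with and without IFNβ, including empty vector. A clear HA-STAT1 phospho-band in the null means your existing bands cannot establish competence. Transfection-induced type I interferon would not explain it.
2. Rescreen all twelve clones and both controls without transfection, blotting endogenous STAT1 from untreated and treated wells. This matters most, and your question needs no tag.
3. Calculate (phospho/total, treated) ÷ (phospho/total, untreated). The parent should respond strongly, and the null should not respond. If resting bands are undetectable, compare treated ratios with the parent's instead.

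Sequence the three clones whose endogenous responses are reproducibly weakest, even if their HA blots looked normal.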